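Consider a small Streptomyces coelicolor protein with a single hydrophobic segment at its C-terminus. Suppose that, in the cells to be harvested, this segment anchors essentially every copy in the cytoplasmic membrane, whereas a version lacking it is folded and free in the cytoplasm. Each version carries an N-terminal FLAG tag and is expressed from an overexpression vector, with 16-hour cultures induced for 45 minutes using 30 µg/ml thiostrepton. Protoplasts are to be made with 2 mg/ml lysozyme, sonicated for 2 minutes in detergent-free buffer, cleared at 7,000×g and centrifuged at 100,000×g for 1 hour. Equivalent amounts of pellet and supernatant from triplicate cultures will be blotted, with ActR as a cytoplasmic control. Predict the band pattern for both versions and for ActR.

A high-speed pellet can contain aggregates as well as membranes, so an overexpressed hydrophobic protein could sediment without being anchored. Here, though, essentially every full-length copy is already in the membrane at harvest, and the truncated version is folded and soluble. Aggregation would have to arise during preparation and affect a large share of the truncated protein to change the pattern. That is unlikely with brief, chilled sonication, and large aggregates would mostly leave in the 7,000×g spin. If you later needed to prove anchoring independently, flotation or detergent extraction would address it.

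The other question is whether the fractions will separate cleanly. Sonication breaks protoplast membranes into vesicles, but without detergent it should not extract a hydrophobic anchor. Some membrane will be lost with debris in the clearing spin, and a few very small vesicles may remain in the final supernatant, but an hour at 100,000×g should collect most of them. A small soluble protein sediments far too slowly to pellet appreciably. Vesicles can trap some cytoplasm, but their volume is tiny compared with the lysate, so this should give only a faint band, and ActR will reveal its extent.

You should see the full-length FLAG-tagged protein as a strong band in the 100,000×g pellet, with little or none in the supernatant. The truncated version should show the reverse, with a strong supernatant band and at most a trace in the pellet. It should also run slightly faster, by roughly 2 to 3 kDa, if the gel resolves that difference. ActR should be in the supernatant for both strains and essentially absent from the pellets. With equivalent fractions loaded, that pattern supports the C-terminal segment being required for membrane association.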